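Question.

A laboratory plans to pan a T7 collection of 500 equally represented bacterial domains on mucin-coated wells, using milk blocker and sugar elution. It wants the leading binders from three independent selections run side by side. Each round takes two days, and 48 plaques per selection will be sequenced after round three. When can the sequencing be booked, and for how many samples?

Model answer. The booking depends on a conventional stopping point, and these can mistake slowness for failure. For instance, some Campylobacter isolates are labelled unable to produce hydrogen sulfide at three days although they test positive at five. In glycan panning, net enrichment can be only about 15-fold per round, so a clone at one in 10⁸ needs six or more rounds to reach 10%.

That trap requires a long climb from rarity. Here every clone starts at one in 500. Even tenfold enrichment per round takes a binder's odds against the nonbinding background to about two to one in three rounds, so the leading binders should be easy to pick.

The usual schedule is therefore sound. Allow six days for panning and one for plating and plaque PCR, then book 144 samples for day eight.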